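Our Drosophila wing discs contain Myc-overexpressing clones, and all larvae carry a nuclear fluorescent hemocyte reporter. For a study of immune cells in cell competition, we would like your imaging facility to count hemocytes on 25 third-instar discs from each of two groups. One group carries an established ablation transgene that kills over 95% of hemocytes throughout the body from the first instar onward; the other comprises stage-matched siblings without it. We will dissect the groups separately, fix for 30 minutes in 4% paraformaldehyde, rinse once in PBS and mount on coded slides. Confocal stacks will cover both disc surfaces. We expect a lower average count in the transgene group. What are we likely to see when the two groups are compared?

If the ablation removes the hemocytes that sit on wing discs, I should find some reporter-positive nuclei on sibling discs and almost none on transgene discs. I need to check whether anything could erase that difference or produce it artificially.

Could the discs hold a protected population? That would worry me if only circulating cells were killed, but the loss exceeds 95% throughout the body and begins in the first instar. The Myc clones might attract survivors, but those would have to settle on discs at more than twenty times the usual per-cell rate to close the gap. That would require something like a few saturable sites that fill even when cells are scarce, which seems a stretch with so few left.

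Could dead cells inflate the count? Fluorescent fragments can linger when phagocytes are missing, but killing starts days before dissection, and fragments should look different from intact nuclei. Both groups carry the reporter, stage matching limits differences in disc size, and coding protects the scoring. Imaging both surfaces means that mounting orientation will not hide cells.

Handling deserves more thought. Opening a larva releases hemocytes, which can stick to discs and be fixed there, and one rinse may not remove them. A shared dish could transfer sibling cells onto transgene discs, but the groups are dissected separately. Stray cells should therefore follow each group's own supply. Even if no hemocytes lived on the discs, I could see more on the siblings. That limits any claim about recruitment to clones, but the request is for a comparison of counts, and this effect points in the predicted direction.

Could the sibling counts be too low to show a drop? Even at only one cell per disc, I would expect about 25 cells across the sibling discs against one or two with proportional depletion. Patchy attachment would add noise, but the siblings would have to be nearly bare to hide that contrast.

I expect a clearly lower average in the transgene group, with many discs at or near zero, and higher, more variable counts in the siblings. I would run the count as planned and report it as hemocytes associated with the dissected discs.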